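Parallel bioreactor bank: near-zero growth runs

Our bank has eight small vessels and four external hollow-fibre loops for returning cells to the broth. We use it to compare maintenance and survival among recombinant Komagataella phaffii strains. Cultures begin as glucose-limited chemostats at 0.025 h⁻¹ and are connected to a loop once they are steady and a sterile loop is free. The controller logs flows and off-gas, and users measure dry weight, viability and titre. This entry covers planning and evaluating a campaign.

1. Fix an earliest and a latest connection time. Volume changes equal dilution rate times elapsed hours. Confirm steady state and connect at about seven, or 280 hours. The familiar five-volume rule only describes medium washout. Roughly another week beyond our target can nearly double later maintenance and reduce viability, although it adds few generations.

2. Book the loop first and count backward to inoculation. If no loop will be free, inoculate later. Give all strains the same chemostat duration, because otherwise their place in the queue can show up as a strain difference.

3. Record actual durations and analyze late runs separately. An average across durations may describe neither group. Provisionally expect the late runs to have higher maintenance, lower viability and lower biomass yield.

4. Measure viability throughout, because the loop returns dead cells too. Fit each vessel's biomass accumulation, including death, with qS = μ/YXS + mS + qP/YPS. The terms qS and qP are glucose uptake and production per viable biomass, μ is growth rate, mS is maintenance, and YXS and YPS are maximum biomass and product yields.

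5. Build an independent prediction from slow chemostats of the same strain. Regress qS − qP/YPS on μ in moving windows of three dilution rates. Take the parameters from the range where they stabilize, since values from faster growth may not apply.

6. Compare each run with its prediction. With negligible production and death, viable biomass approaches perfusion rate times feed glucose concentration divided by mS, so doubled maintenance roughly halves the plateau. Investigate any shortfall for chemostat duration, fibre leakage and feed errors before blaming the strain.

7. Run replicates at two or more durations before widening the connection window. The evidence is limited to one strain at one dilution rate, and no threshold, optimum or mechanism is established.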